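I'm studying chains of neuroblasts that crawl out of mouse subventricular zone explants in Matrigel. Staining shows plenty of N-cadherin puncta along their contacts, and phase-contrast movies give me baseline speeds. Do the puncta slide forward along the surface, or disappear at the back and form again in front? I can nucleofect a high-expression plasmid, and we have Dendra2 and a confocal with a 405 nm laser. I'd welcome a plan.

Your result depends mostly on what you attach Dendra2 to. Excess intact cadherin can freeze migration, and a version lacking only adhesion may do likewise, since its tail probably sequesters catenins.

Make two changes together. Cut out extracellular repeats EC2–EC4, and put Dendra2 in place of the cytoplasmic tail, sparing the short charged stretch beside the membrane. Leave everything else, including the signal peptide, prodomain, EC1 and EC5. The product is meant to accompany the neuroblast's own N-cadherin through lateral association.

Experience with it is slight and confined to fish granule cells, so test it first. Strong expressers should exit explants, join chains and match untransfected cells in speed and heading. An ectodomain-deleted, tail-bearing dominant negative will show you what interference looks like. Also look for overlap and co-immunoprecipitation with separately tagged full-length protein.

Once those checks pass, pick a surface patch using a far-red membrane stain, photoconvert it and film a complete migratory step. Red puncta advancing along the outline, relative to the cell body, support sliding.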